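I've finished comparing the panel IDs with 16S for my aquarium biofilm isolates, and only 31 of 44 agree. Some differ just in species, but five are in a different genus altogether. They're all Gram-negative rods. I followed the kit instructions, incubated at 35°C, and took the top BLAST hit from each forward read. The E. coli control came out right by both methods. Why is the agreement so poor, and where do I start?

The likeliest cause is the panel's database. Most are built around clinical organisms and give aquatic isolates the nearest name they know. Incubation at 35°C can add false negatives, because many aquarium bacteria prefer 25 to 30°C. Your E. coli control wouldn't reveal either problem.

The 16S names may also be wrong. A single read usually supports only a genus, top hits can be mislabelled, and even the full gene separates Aeromonas or Pseudomonas species poorly. Agreement on genus for 39 of 44 is respectable.

Start with the five genus mismatches, using the data you have. Inspect the chromatograms, trim poor ends and search against type strains in EzBioCloud or NCBI. Check the names in LPSN too, since the kit may simply use an older synonym. Then see whether the panel lists each sequenced organism. If it doesn't, trust a clean read for the genus.

If a mismatch sequenced as Stenotrophomonas maltophilia and you entered a positive oxidase, retest with another brand. This species can read differently between products, and that entry alone may change the ID. If it's negative, recalculate with the same well results.

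For any still unexplained, or with mixed peaks throughout, restreak and repeat both methods from one colony to exclude mixtures and swaps. Sequence both directions with 27F and 1492R, and check oxidase and glucose fermentation to choose the panel. API 20 NE at about 29°C suits non-fermenters.

Report the species disagreements at genus level, and where species matters, sequence gyrB for Aeromonas, rpoD for Pseudomonas, or the whole genome.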